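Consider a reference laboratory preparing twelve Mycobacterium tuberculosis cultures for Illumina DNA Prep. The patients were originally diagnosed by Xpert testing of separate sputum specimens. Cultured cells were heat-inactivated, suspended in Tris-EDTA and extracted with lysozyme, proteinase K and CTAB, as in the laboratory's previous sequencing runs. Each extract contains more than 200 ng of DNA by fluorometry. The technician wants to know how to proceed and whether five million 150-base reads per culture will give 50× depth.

Holding this batch for a reagent compatibility pilot would waste time. Such a pilot is needed when DNA comes from a lysis reagent designed for a diagnostic assay, because neither chemistry nor yield reliably predicts the outcome. Alkaline GenoLyse extracts can sequence well after ethanol precipitation and bead clean-up, whereas cells treated with Xpert sample buffer can give plenty of measured DNA and no usable library.

Here the cells went from Tris-EDTA into the laboratory's established CTAB procedure. The Xpert tests used separate specimens, so that buffer never touched this material. The fluorometer readings can be used in the ordinary way to set library input.

Prepare the libraries according to the manufacturer's instructions, check their concentration and fragment size, and pool them. The ceiling on mean depth is reads × read length × mapped fraction ÷ genome size. Assuming 80% mapping, this is 5,000,000 × 150 × 0.8 ÷ 4,400,000, or about 136×. Actual depth will be somewhat lower, but the allocation leaves ample room above 50×. Confirm mapping and depth after the run as usual.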